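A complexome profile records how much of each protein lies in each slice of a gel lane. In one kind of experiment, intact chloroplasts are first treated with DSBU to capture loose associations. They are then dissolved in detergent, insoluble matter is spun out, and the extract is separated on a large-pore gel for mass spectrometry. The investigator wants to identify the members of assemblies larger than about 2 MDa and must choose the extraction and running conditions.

An assembly is detected only if it dissolves and stays together, so roughly:

Signal ∝ abundance × fraction extracted × fraction remaining assembled.

Mild detergents protect the last factor. After cross-linking, however, covalent bonds support that factor, and extraction becomes limiting. Digitonin releases little, and dodecyl maltoside releases mainly smaller complexes. Therefore, follow 1 mM DSBU with 1% SDS. Since SDS provides charge, omit Coomassie and put 0.1% SDS in the cathode buffer. Treat masses as apparent. Evidence is limited to Arabidopsis chloroplasts, so compare detergents for other material.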